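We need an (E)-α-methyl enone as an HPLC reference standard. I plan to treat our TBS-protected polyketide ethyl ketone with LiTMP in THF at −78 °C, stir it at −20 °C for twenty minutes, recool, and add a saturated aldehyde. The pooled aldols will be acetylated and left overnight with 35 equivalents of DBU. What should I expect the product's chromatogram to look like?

That depends on the pooling, because you are asking one late reaction to turn several intermediates into a single product. Destroying a stereocentre doesn't necessarily erase its influence. Diastereomers can react with different selectivities, and unless the products equilibrate, whatever set the proportions of the intermediates also sets the final mixture.

Your intermediates are the aldols, and their history begins with the enolate's stay at −20 °C. For complex ethyl ketones with LiTMP, enolization above −30 °C gives about 3:1 E/Z after elimination, although that figure rests on few substrates. Warming probably changes enolate geometry or aggregation, and hence the aldol mixture, but this is unproven. Expect a second peak amounting to roughly a quarter of the material. If the isomers coelute, you could certify a mixture as pure E.

Control the geometry at the enolization, since neither recooling nor excess DBU can be relied on to restore it. Add 2 equivalents of LiTMP at −78 °C, stir for 30 minutes, and warm only to −50 °C for 20 minutes, with a probe in the solution. Return to −78 °C for the aldehyde, then pool, acetylate and eliminate as planned. This should give excellent E selectivity. Before labelling the standard, integrate the crude β-vinyl signals, with E near δ 6.6 and normally downfield of Z, and confirm E by an NOE between the α-methyl and γ-protons.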